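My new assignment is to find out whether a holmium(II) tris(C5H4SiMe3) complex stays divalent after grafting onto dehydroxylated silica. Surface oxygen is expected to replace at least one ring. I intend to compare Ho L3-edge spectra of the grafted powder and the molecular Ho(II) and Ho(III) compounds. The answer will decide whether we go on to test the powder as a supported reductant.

I should validate a second-derivative comparison on an independently characterized Ho(II)/Ho(III) pair with surface-like ligands before judging this powder. An electron in 5d lowers holmium's white line only slightly, so successful grafting could look like oxidation.

The molecular Ho(III) complex has a minimum near 8073 eV, 2–3 eV below the peak, which reduction removes. My own suspicion is that a 2p→5d transition becomes buried under the white line. With oxygen replacing a ring, I cannot assume that even Ho(III) will show that minimum.

If the reference pair behaves the same way, I will measure my powder, grafted Ho(III) and a 1:1 mixture with a shared foil, an unfocused beam, vacuum and cooling to 8–100 K. All derivatives get identical grids and smoothing. Since a trivalent minority could hide, I will also check UV-vis before and after scanning, then admit air and look for an upward shift, about 0.5 eV in the molecular case.

I will recommend the reductant tests if the validated minimum is absent and both controls support Ho(II).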